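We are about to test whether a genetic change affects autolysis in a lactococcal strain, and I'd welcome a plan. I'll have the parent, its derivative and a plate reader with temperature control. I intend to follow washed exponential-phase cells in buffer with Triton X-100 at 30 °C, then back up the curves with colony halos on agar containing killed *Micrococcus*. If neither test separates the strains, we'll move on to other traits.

A quick verdict of "no change" could be wrong even with both tests agreeing. Prophage-free *Lactococcus lactis* IL1403 matches its parent in Triton and on halo plates, yet lyses faster in plain buffer at 37 °C. Whether your change acts similarly is unknown, so build that condition in from the start.

Take at least three independent cultures per strain to OD600 0.6 in M17 with 0.5% glucose. Spin for 15 minutes at 5,000 × g and 4 °C, wash once in 50 mM potassium phosphate at pH 7.0, and resuspend to OD600 0.7. Test each with and without 0.05% Triton at both 30 and 37 °C. The warmer plate matters because plain buffer at 30 °C can give too little lysis to distinguish strains.

Read at 15-minute intervals and express blank-corrected values as 100 × (1 − ODt/OD0). Within each condition, set the strain gap against the differences among cultures, extending the run if both barely lyse. Keep plain buffer if it alone separates them, and decide whether to move on once you have the detergent-free 37 °C comparison.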